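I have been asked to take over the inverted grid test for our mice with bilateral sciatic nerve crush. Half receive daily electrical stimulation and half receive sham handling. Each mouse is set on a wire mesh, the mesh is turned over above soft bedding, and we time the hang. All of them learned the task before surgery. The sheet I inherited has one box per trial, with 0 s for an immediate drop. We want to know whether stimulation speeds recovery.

An immediate drop can come from a mouse that cannot hold on or from one that does not try, and the stopwatch reads the same for both. If a fraction p decline regardless of strength, entering zeros multiplies the mean and the group difference by (1 − p), and usually adds scatter. Deleting all zeros would discard my weakest mice.

I therefore need a separate record of effort, with rules written before testing. The forelimbs are uninjured, so I will define an attempt as clasping the mesh with the forepaws and working to stay on. A blinded tester will mark this before noting the time. Attempts keep their times, including zeros. Otherwise the mouse gets a rest, a pain and grip check, and up to two retries, after which we enter refusal and leave the time blank.

I will average attempted trials, report refusals by group and week, and rerun the analysis with refusals as zeros, since weak mice may refuse more. My criterion is unvalidated, so a second blinded person will check it on video.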